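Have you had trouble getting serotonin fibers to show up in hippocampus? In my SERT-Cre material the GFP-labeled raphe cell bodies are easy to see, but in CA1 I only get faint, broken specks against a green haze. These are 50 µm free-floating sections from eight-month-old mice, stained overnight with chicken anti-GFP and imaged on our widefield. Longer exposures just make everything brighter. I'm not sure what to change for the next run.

This is a common problem, and the likeliest cause is out-of-focus light and tissue autofluorescence swamping very thin axons. Longer exposures amplify both. Serotonin fibers are also beaded and weave through the focal plane, so they look broken in any single image.

Before restaining, take an existing slide to a confocal and collect a 40x oil stack at 0.5 to 1 µm steps. Look in stratum lacunosum-moleculare, where innervation is densest. If the specks join into strings in the projection, optics are your main problem. Granules that also glow in the red channel are probably lipofuscin, while fibers confined to the section surfaces indicate poor antibody penetration.

For the next run, I'd make these changes:

1. Move out of the green channel. Use a cross-adsorbed anti-chicken Alexa Fluor 647 at 1:500, or 594 if your widefield lacks far-red capability, because background is lower there.
2. Give the antibodies longer. Block in 5% normal serum with 0.3% Triton, then incubate with anti-GFP in the same buffer for 48 to 72 hours at 4°C with rocking. Compare 1:1,000 with 1:2,000, apply secondary for three to four hours at room temperature, and wash four times for 15 minutes after each antibody.
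3. Quench lipofuscin if you found it. Use TrueBlack according to its instructions, keeping detergent out of subsequent steps. Sudan Black also works, but adds far-red background.
4. For new animals, limit postfixation in fresh 4% PFA to overnight, since longer fixation increases haze.

Try this on a few sections first, with a no-primary control and, ideally, Cre-negative tissue. Set exposure on hippocampal fibers, because raphe somata hold so much GFP that they look good even with weak staining. If you must use widefield, cut at 20 to 30 µm and deconvolve your stacks.

Should fibers remain faint, co-stain for SERT. Clear SERT axons without GFP point to weak or incomplete labeling, so try tyramide amplification or a membrane-targeted reporter. If your GFP is viral, check that the injection reached the median raphe, which supplies most of dorsal hippocampus.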